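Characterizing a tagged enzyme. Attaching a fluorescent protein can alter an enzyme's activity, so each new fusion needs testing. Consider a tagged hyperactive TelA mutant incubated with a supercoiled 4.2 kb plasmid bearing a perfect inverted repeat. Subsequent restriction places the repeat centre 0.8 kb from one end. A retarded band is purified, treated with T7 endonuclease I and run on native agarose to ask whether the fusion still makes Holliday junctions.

Most people would first draw two cuts across the junction and search for pairs of arms, here 4.2, 1.6 and 6.8 kb. Finding little, they might blame the tag. Yet even untagged hyperactive TelA makes junctions at such repeats that this nuclease reduces chiefly to lone arms, apparently by cutting every strand. A ten-minute digest can suffice.

Begin instead with the distances from the repeat centre to the ends. Predict dominant bands at 3.4 and 0.8 kb, the smaller being dimmer, and treat their sum and their doubles as minor products.

Two controls make this reading defensible. Purified material without nuclease reveals any arms from ordinary telomere resolution. Nuclease-treated, unreacted linear DNA reveals any cutting at the site alone. When both lack arms, their release from the retarded band supports junction formation.

Disrupting symmetry between the scissile phosphates does not dependably restore paired arms, because a single such site can give either pattern. Support for this behaviour is limited to one laboratory's qualitative TelA gels, so test for overdigestion with diluted nuclease and timed samples.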